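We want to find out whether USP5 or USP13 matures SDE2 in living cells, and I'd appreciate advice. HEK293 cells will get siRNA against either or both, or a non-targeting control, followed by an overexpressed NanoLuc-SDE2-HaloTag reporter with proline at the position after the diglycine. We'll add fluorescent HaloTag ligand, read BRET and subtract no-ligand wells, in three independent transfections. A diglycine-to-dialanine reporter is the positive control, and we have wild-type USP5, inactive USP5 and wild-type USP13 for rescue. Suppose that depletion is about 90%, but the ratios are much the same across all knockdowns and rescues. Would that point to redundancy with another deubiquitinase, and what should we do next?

I picture the reporter leaving the ribosome, folding its ubiquitin-like domain and meeting a protease. The enzyme must cut immediately after the diglycine, where this construct presents proline in place of the native lysine. Proline constrains the backbone and lacks the usual amide hydrogen, and most deubiquitinases cut ubiquitin-proline junctions very slowly. So the reporter probably stays largely intact, giving high BRET even in control cells. Removing an enzyme cannot raise that signal much, and adding it back may barely lower it. The dialanine control shows what uncleaved reporter looks like, but doesn't demonstrate that mine is ever cut.

Could the remaining 10% of enzyme be sufficient instead? With a rapidly processed substrate, that is quite possible, since each molecule has hours to meet a protease before I read it. With this junction it seems less likely. Both explanations predict flat ratios, but they put them at opposite ends of the range: near dialanine if cleavage is blocked, and well below it if cleavage continues.

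I therefore wouldn't infer redundancy. My leading explanation is a poorly cleavable reporter, which leaves the roles of USP5 and USP13 open. I'd first compare the proline and dialanine ratios in non-targeting cells, then check for full-length protein and fragments by blot or fluorescent HaloTag gel. I expect both constructs to be mostly full length.

Next, I'd restore the native lysine, express the reporter at low levels and confirm a clear BRET gap from dialanine before repeating the knockdowns and siRNA-resistant rescues. The released lysine-bearing fragment may be degraded, so I'd follow precursor accumulation, including that of endogenous SDE2. If processing persists, I'd use knockout or acute degradation with a short labelling pulse to expose slower cleavage. Only continued processing with both enzymes effectively absent would justify screening for another protease.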